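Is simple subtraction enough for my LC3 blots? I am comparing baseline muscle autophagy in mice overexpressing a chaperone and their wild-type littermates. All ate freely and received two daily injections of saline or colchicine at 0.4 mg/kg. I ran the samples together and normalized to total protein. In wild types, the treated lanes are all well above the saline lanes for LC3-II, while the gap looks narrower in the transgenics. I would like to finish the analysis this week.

Such gaps arise because LC3-II keeps forming while colchicine restricts its removal. That usually happens in fed mice, though not in every lab, so always inspect your wild types first. Flat wild-type lanes could conceal a genotype effect and would call for approved arms fasted during treatment, as would a question about induction. Raising the dose is unsafe, with 0.6 mg/kg potentially lethal.

Your fed controls plainly accumulated LC3-II, so yes, proceed. Subtract the saline mean from the colchicine mean within each genotype, test the genotype-by-colchicine interaction, and report basal flux.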